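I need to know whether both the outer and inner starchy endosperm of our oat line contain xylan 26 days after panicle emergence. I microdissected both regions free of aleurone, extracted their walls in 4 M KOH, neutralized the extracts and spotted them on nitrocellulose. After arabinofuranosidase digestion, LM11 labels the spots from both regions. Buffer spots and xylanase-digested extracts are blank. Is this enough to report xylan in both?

LM11 detects only the xylan backbone it can reach. In sections of differentiated oat, walls beneath the aleurone can remain dark after arabinofuranosidase, probably because of acetyl esters, so they need urea swelling and alkali before a blank is interpreted. Your KOH extraction has already removed those esters and freed the polymer from the wall. A further alkali treatment would add nothing. Read the blot as usual and report xylan in both regions, showing the buffer and xylanase controls alongside the labeled spots.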